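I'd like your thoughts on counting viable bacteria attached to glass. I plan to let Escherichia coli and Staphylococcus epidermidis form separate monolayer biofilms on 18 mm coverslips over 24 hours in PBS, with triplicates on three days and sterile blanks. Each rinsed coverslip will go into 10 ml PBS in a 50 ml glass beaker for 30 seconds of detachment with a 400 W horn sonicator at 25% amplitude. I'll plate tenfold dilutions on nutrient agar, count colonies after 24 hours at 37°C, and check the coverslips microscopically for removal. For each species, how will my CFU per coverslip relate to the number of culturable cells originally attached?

Let's start with what sonicating and plating assumes: cells come off, separate and stay alive. Recovery from implants usually relies on a gentle bath, often acting on thick, matrix-protected biofilms. We have an exposed monolayer and a horn, the same tool we use to break bacteria open. Once detached, our cells spend the rest of the treatment circulating through its cavitation zone.

Is 30 seconds enough to matter? Amplitude doesn't translate directly into power, but we might roughly expect 10–30 W to enter our 10 ml, giving 30–90 J/ml. Extensive E. coli disruption typically takes several hundred joules per millilitre, and killing begins well before that. We are therefore in the range for substantial partial loss. The accompanying warming, roughly 7–20°C, should matter less than cavitation if we start cold.

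Our two species won't respond equally. E. coli is a rod with a thin peptidoglycan layer, whereas S. epidermidis is a small, thick-walled sphere that resists sonication much better. Staphylococcal clusters could lower its count because each gives only one colony, but a horn should disperse most of those from a sparse layer. Our microscopy will show a clean coverslip whether the released cells lived or died, and the sterile blanks won't reveal killing either.

So we should expect S. epidermidis CFU to be fairly close to the culturable number originally attached, and E. coli CFU to fall short, plausibly by around half, although the exact loss depends on the probe and geometry. That would bias our comparison towards S. epidermidis. To measure it, we can sonicate PBS-starved suspensions of each species in the same beaker setup and plate at 0, 5, 15 and 30 seconds. We then use the shortest treatment that clears the glass while preserving counts, or switch to a bath plus vortexing if none does.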